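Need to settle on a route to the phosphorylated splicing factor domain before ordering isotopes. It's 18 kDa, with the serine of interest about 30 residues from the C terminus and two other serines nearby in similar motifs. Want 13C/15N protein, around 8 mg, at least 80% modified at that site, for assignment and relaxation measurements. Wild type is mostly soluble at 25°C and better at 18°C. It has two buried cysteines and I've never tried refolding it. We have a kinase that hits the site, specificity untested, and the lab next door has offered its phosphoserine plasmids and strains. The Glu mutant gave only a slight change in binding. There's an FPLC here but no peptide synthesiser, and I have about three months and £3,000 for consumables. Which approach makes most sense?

I'd use your neighbours' phosphoserine system, provided it passes an unlabelled pilot. It puts the phosphate only at your chosen site, which matters with two similar serines nearby, and needs no refolding. The main risks are low yield and incomplete modification in labelling medium.

Ask for BL21(DE3) ΔserB and use a cleavable C-terminal His tag, so that protein truncated at TAG isn't purified. RF1-free strains such as B95 avoid truncation, but in dense, cool labelling cultures they can give good yields of protein with mostly ordinary amino acids at TAG. If you must use one, grow at low density directly in complete labelled medium and express as warm as solubility allows, probably 25°C here.

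Spend two or three weeks on 50 to 100 mL cultures in an unlabelled version of the exact final medium. The knockout needs serine, so budget for labelled serine or algal hydrolysate alongside 2 to 4 g/L glucose and 1 g/L ammonium chloride. Grow directly in that medium, induce at OD600 0.6 to 0.8, and express overnight at 18°C. With the BL21 host, you can also try saving isotope by growing in rich medium and concentrating the cells into labelling medium.

Purify with phosphatase inhibitors through the nickel step, then use ion exchange to enrich the phosphorylated form, followed by size exclusion. Check by intact mass, and again on the labelled batch. I'd order isotopes once you get about 3 mg/L of final protein at over 80% modification. Three litres should be roughly within budget, but get quotes first and reserve a third of the money for a repeat.

Meanwhile, test the kinase on wild type and the target-site alanine mutant, using 1 mM ATP, 10 mM magnesium and about 1:100 enzyme, with an intact-mass time course. If wild type gains one phosphate and the mutant none, confirm the site by MS/MS and switch, because ordinary labelling will be cheaper and yield more. If it hits the neighbours and suppression also fails, mutate those serines to alanine and check folding and binding.

I'd skip ligation, which means buying a long peptide, possibly refolding, and leaving the region of interest unlabelled. Glu is too uncertain a mimic to substitute. Before starting long experiments, leave a little sample at NMR temperature for a week and confirm that it keeps its phosphate.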